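A glistening, slimy colony of E. coli looks like the champion capsule producer on its plate. Yet a drier neighbour may have far more active capsule genes. Slime probably reflects polymer that has been shed, so strains that keep theirs attached get too little credit.

Immunologists risk a costlier mistake when they clear T cell receptors as harmless because normal cells provoke no TNFα, a signalling protein. Granule release can expose recognition that TNFα misses, probably because it is more easily triggered. The mechanisms differ, but both measurements set a hurdle that real activity need not clear.

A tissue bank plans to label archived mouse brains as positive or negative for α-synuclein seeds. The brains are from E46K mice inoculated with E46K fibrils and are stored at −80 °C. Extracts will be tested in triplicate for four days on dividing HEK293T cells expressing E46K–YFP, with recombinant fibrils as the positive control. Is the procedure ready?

The hurdle here, corresponding to shedding polymer or making TNFα, is building visible clumps inside multiplying cells. Seeds that fall short would earn their brains a false negative label. The control offers little protection, since recombinant fibrils can trigger reporters that brain seeds do not.

The procedure needs changing, because the sequence-matched reporter can overlook precisely these seeds. One untested explanation is that they grow too slowly to survive daily cell division. The bank should use full-length α-synuclein–YFP bearing both E46K and A53T, a mutation that hastens aggregation. It should include brain with independently confirmed aggregates as a positive control, and check negatives by staining and by blotting for insoluble α-synuclein.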